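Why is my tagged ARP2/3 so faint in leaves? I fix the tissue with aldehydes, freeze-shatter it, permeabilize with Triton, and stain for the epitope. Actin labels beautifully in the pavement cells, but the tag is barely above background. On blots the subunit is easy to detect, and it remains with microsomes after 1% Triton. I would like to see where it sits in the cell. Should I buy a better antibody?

**Best answer:** Suspect extraction first. ARP2/3 can leave aldehyde-fixed cells despite resisting Triton in microsomes.

Anchor it with the crosslinker MBS. At room temperature, soak tissue for 20 minutes in freshly diluted 400 µM MBS without aldehydes, then for an hour in 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Make both in amine-free, thiol-free PIPES buffer, pH 6.9, with 0.05% Triton. Afterwards, 0.1% Triton is tolerated. Saponin is an untested substitute for crosslinking.

The evidence is qualitative, so compare samples with and without MBS, including untagged plants.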